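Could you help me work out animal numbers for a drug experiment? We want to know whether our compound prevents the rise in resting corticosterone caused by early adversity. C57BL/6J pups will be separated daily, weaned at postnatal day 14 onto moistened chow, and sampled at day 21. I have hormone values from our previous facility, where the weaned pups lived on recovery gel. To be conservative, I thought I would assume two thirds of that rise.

That calculation could size a drug experiment around a rise that never occurs. Low-protein, vitamin-free recovery gel alone tends to lower weight and raise corticosterone, possibly through malnutrition. On moistened chow, both can stay near control values, so no discount is safe.

First, pilot normally reared controls against separated pups on each diet you would consider, with several litters per group. The evidence covers one strain at day 21, so this local check matters. Agree on humane endpoints that include failure to grow.

If chow gives almost no rise, keep it and consider stress reactivity or behavior as your outcome. If you need elevated resting corticosterone, match your old gel and feeding regimen, and describe the drug as tested against combined separation and nutritional stress.

Then calculate litters per group as about 16 × (SD/difference)², for 80% power at two-sided α = 0.05. Use the standard deviation of litter means on your chosen diet. The difference is the reduction you want the drug to achieve, which should fit within the pilot's rise.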